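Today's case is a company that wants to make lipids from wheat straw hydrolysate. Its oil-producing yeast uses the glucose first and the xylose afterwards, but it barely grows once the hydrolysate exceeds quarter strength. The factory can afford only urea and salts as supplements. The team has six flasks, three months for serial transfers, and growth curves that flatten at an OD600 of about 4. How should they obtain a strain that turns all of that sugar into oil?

Remember that selection acts on what cells actually do. Underfed cultures may stop before reaching xylose, so passaging with only urea and salts can give you tolerant yeast that leave it behind. Give most flasks, say four, 10 g/L yeast extract. Confirm that xylose disappears, then restart at OD600 0.1 or less, because crowded cells withstand inhibitors without adapting. Finally, rank isolates by leftover xylose in concentrated factory medium, where only some will keep their ability. The evidence comes from a different yeast and feedstock, so compare against your two mineral flasks.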